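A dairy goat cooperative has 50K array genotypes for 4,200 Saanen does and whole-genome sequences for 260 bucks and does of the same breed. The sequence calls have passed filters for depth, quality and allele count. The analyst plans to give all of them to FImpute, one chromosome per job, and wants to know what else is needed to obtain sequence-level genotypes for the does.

Imputation matches haplotypes at array markers, then copies the sequence alleles between them. Markers therefore supply the information, and sequence variants set the demand. Where duplicated DNA is collapsed in an assembly, differences between copies appear as extra variants, which can pass quality filters. Array designers avoid that same DNA, so demand peaks where information is scarcest. A few such megabases can make FImpute abort the whole chromosome, or finish with poor genotypes there.

It follows that you should measure both quantities first.

1. Count sequence variants and array markers in non-overlapping 1-Mb windows.
2. Divide each count by its chromosome's median. Flag low marker ratios, especially alongside high variant ratios. No cutoff is validated.
3. If a chromosome aborts, delete its most extreme block from the reference, targets and map, renumber the markers and rerun. Report that interval as untested.
4. Keep other flagged windows, but check them. Withhold each fifth of the sequenced goats in turn, mask them to 50K and impute them. Distrust windows where true and imputed genotypes correlate below about 0.7.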